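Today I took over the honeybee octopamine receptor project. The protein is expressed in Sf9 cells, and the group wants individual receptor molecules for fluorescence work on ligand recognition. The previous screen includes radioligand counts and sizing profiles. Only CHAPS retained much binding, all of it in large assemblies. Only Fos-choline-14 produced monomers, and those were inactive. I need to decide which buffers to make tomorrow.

I will pair them, keeping CHAPS low, because being generous with it invites the assemblies back. It can protect binding far below its 0.5% critical micelle concentration while Fos-choline-14 forms the micelles.

I will solubilize in 0.25% Fos-choline-14 and 0.1% CHAPS, then chromatograph in 0.1% apiece, never washing Fos-choline-14 down below its partner.

Those numbers are borrowed from one melatonin receptor made in yeast, so I must confirm particle size and monomer binding myself. Any tuning will leave Fos-choline-14 fixed and seek the minimum effective CHAPS.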